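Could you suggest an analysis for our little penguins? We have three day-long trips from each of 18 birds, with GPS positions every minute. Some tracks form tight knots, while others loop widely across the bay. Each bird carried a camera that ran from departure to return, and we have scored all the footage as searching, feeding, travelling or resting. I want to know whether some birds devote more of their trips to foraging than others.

Go ahead with a direct comparison. Tight and wide searching cause trouble when behaviour is inferred from tracks by a pooled model with one search state, which can label the wide searchers as travellers. You would then need to test a second search state. Your labels come from complete footage, however, so track shape does not decide them.

For each trip, divide searching plus feeding time by trip duration. Plot these proportions by bird, and estimate variation among individuals using a beta mixed model with a random intercept for bird.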